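The purpose of a Gag pelleting assay, I read, is to score how well this structural protein assembles into non-infectious shells. Mutants that build no recognisable shells can still appear in the pellet, probably riding on shed membrane, so a necessary domain looks optional.

My other reading concerned fucose addition in plants. Success is scored when a sugar-binding protein stops sticking, but chains missing its target sugar don't hold it either, and get counted as product. In each case, impostors swell the tally.

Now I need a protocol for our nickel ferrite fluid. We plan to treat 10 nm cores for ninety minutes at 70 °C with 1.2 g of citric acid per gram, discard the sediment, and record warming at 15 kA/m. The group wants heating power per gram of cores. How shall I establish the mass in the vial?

Again I want one component, and the handy assays report a sum. Total metal would be my pellet band, intact cores my true shells, and etched material my membrane scraps or wrong chains. In iron oxide, this treatment commonly leaves around half the iron dissolved or in fragments too small to heat. I can only suspect that for nickel ferrite, but it would drag our figure down.

Imaging exposes the Gag problem, but would miss dissolved metal, so I'll use microscopy just to size the treated cores. For mass, I'll freeze a measured aliquot, sweep to 5 T, subtract water and holder, and project the straight high-field portion back to zero field. Dividing this spontaneous moment by the specific magnetization of bare nickel ferrite of that size gives the magnetic mass. I'll normalize heating to that, and check it against total metal.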